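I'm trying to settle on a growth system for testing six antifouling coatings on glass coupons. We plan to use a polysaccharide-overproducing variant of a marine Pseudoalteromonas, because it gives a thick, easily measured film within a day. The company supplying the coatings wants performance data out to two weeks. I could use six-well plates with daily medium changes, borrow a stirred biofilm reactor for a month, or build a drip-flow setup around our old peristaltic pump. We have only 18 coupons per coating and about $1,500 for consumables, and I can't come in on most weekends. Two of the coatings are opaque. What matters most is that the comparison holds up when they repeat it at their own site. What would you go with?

I'd borrow the stirred reactor. It gives defined shear, runs through weekends and is the easiest system for another site to copy. Plates need feeding when you're away, and a homemade drip rig is hard to reproduce.

- Do three independent runs with six coupons per coating, sampling three early and three at day 14. That needs 36 positions plus controls and over six weeks, so ask about capacity and a longer loan now.
- If you're limited to a month and a 24-coupon CDC reactor, do two 14-day runs, each with three coupons per coating and six uncoated controls. Use the spares for early measurements in plates.
- Adapt ASTM E2562, starting with 24 hours in batch, then continuous dilute marine medium at full salinity, around 25°C and 125 rpm. Its flow rate uses roughly 17 L daily, so price the medium and choose a rate your carboys can sustain for three days.
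- Measure by sonication and viable counts, which work on opaque coatings, and confirm removal by staining.

Ask whether any coating releases biocide, because it would affect its neighbors and needs a separate vessel.

Overproducing variants can be overtaken by ordinary-looking cells within two weeks, and their thick films can slough. Start each run from frozen stock, score colony appearance at harvest, and send the company the same stock with your protocol.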